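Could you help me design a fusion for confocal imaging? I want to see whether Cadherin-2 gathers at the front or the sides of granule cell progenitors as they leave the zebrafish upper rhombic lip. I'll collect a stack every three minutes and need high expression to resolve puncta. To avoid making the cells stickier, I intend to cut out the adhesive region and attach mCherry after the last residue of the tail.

Change the design before cloning. Yours is a dominant negative, and cells rich in it stay polarized but fail to enter chains. Remove EC2 through EC4, replace the cytoplasmic tail with mCherry, and leave the remainder alone. Cells expressing this brightly set off and travel with their neighbors.

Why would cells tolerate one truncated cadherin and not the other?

That is unsettled. Cadherins grip other cells through the ectodomain and the cytoskeleton through the tail, so losing both connections might explain it. But the two constructs also have different ectodomain deletions, which could be the reason instead. Since neither change is known to work alone, make both.

Induce mosaic expression by heat shock as migration begins. Film bright and non-expressing cells together, comparing departure, chain formation and direction, with the dominant negative as your disruption control. Separately, counterstain membranes and confirm colocalization and co-immunoprecipitation with differently tagged full-length cadherin. Agreement with native localization remains unproven, so score front versus side as reporter distribution, and do so once the bright cells have kept company with the rest.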